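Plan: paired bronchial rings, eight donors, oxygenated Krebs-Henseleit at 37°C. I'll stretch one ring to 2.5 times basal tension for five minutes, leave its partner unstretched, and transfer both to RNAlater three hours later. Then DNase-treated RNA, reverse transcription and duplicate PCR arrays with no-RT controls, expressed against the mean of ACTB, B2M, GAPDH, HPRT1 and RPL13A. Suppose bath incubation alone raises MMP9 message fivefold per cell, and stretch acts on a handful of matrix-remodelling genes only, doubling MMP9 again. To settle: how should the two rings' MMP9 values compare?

The comparison depends on what the two rings share and what separates them. Both come from the same donor and spend the same time in the bath, so both acquire the fivefold rise in MMP9. Taking freshly cut tissue as 1, the unstretched ring reaches 5 per cell and the stretched ring reaches 10.

The main concern is whether normalisation preserves that ratio. Three hours in buffer could alter the reference transcripts, for example GAPDH through metabolic stress or B2M through inflammatory signalling. However, any such drift occurs in both partners and cancels. If the reference mean rose by half, the normalised values would be about 3.3 and 6.7, still a factor of two apart. Bath drift would matter for a comparison with fresh tissue, which is not being made here.

A reference shift caused by stretch itself would not cancel, and ACTB is a reasonable candidate because cytoskeletal genes can respond to load. Yet erasing the doubling would require the geometric mean of all five references to double in the stretched ring alone. Even a twofold rise in ACTB would move that mean by only about 15%, leaving an apparent ratio near 1.7. Under the stated supposition, stretch affects only a handful of matrix-remodelling genes, so even this modest distortion does not arise.

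The stretched ring should therefore show about twice the normalised MMP9 value of its unstretched partner. With near-ideal amplification, its ΔCt will be about one cycle lower, giving a ΔΔCt of about −1, with individual donors scattering around that figure. The fivefold bath induction is present in both rings and will not appear in their ratio.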